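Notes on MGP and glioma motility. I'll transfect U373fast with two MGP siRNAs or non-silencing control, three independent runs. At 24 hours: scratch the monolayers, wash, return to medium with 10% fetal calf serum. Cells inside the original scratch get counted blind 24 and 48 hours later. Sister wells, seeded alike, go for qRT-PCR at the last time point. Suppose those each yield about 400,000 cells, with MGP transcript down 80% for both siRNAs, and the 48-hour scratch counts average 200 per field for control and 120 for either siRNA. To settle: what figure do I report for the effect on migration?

The raw comparison is 120 against 200 cells per field, a ratio of 0.60. Cells can appear in a scratch by dividing as well as by moving, and 48 hours in 10% serum allows roughly one or two doublings. Could the knockdown simply be slowing growth? To explain the whole gap, it would have to cut the population's expansion by about 40%, through slower division or cell death, and a deficit that large should show in the sister wells. They were seeded alike and all yield about 400,000 cells at the last time point, so growth and survival are not a plausible explanation.

Both siRNAs lower the transcript by 80% and give the same scratch count, which makes an off-target effect unlikely. No growth correction is needed, and the error estimate should come from the three independent runs.

I will report that MGP knockdown reduced migration into the scratch by 40% at 48 hours, to 60% of the non-silencing control, with either siRNA and with total cell number unchanged.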